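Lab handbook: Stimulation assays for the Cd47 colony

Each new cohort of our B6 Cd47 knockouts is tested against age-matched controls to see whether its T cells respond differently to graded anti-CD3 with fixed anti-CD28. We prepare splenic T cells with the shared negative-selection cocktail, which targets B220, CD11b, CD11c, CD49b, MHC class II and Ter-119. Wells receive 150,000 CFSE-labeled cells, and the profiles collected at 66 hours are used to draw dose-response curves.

This cocktail misses immature NK cells lacking CD49b, CD11b and B220, which are more abundant in knockout spleens.

1. Before adding CFSE, stain every preparation for viability, CD3, CD4, CD8 and NK1.1, because identical handling can give unequal purity.
2. Divide 150,000 by the CD3+ fraction to get the seeding count, because equal totals shortchange knockout wells.
3. Repeat the panel on both genotypes at harvest, and build curves from NK1.1-negative CD4+ and CD8+ cells. NK cells also dilute CFSE in these cultures, particularly knockout ones, and can distort ungated curves.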